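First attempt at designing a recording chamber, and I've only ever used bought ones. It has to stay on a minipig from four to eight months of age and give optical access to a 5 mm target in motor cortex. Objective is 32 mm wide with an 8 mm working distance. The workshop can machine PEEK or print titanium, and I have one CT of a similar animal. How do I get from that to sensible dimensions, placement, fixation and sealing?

I'd make a low, wide PEEK chamber with a recessed window, and design outward from the objective. PEEK is easy to revise and scans cleanly, while printed titanium is better for thin walls but needs its sealing faces machined.

Working distance is your tightest constraint, because skull alone can use up 8 mm. Keep anything beneath the objective within about 6 mm of the cortex, leaving 2 mm for focusing and tissue changes. Otherwise, the objective must enter the chamber, requiring a bore of about 36 to 38 mm unless its nose tapers. Start with a 15 to 18 mm craniotomy and a 12 mm clear window, flaring upward. At each height, the opening must exceed 5 mm plus twice that height times the tangent of the objective's half-angle. If this won't fit, a longer working distance objective is the easiest solution.

Use the CT for a prototype, but scan the actual pig before machining, ideally adding MRI to locate motor cortex beside the cruciate sulcus. Align the window parallel to the cortex and keep the opening off the sagittal sinus. Try to borrow an eight-month scan too, since the skull thickens and the frontal sinus expands considerably, potentially putting your target out of reach.

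Place the opening so that the target lies toward its medial side, as far as objective clearance allows. A young minipig's skull remodels relative to the brain, so lateral cortex can end up under bone within a few months. There is no established margin, and your breed and site may differ, so photograph the vessels against the rim at each session and leave room to extend laterally.

Fix a contoured base with six or so 2 mm titanium screws, choosing lengths from the CT. Keep the footprint compact and avoid bridging sutures where possible. Interchangeable window inserts of different depths and offsets let you follow growth.

Seal the base to bone with a thin layer of bone cement, bond a coverglass into the insert with medical silicone, and seat that on an O-ring compressed about 20%. Add a rounded protective cap, since pigs rub hard, and smooth edges where skin meets the wall.

Before surgery, print the skull and chamber, check that your real objective reaches the whole target, leak-test with dyed saline, and rehearse on a cadaver head with your vet.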